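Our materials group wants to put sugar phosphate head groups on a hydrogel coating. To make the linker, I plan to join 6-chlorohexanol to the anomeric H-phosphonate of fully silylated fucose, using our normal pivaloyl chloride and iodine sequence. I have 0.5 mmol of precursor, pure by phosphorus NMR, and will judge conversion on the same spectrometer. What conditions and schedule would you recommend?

Normally both steps run in pyridine, but on a reactive sugar it can replace the activated anomeric phosphorus group, producing substantial N-glycosyl pyridinium salt. Choose hindered 2,6-lutidine throughout.

Couple in dry lutidine at room temperature with five equivalents of alcohol and 4.5 of pivaloyl chloride. Track completion by ³¹P NMR, anticipating roughly a day. Then give it one hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water. A yield near 40% is only a planning figure, because extension to fucose is unproven. Try 0.1 mmol first.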